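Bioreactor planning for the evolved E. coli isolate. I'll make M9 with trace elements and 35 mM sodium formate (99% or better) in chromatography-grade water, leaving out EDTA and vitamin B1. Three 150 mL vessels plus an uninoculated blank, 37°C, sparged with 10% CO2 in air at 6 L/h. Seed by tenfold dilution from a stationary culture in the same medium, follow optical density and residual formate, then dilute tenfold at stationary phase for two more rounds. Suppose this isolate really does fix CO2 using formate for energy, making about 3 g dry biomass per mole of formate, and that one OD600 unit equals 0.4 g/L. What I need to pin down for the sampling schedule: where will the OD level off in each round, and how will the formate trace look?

The formate sets the budget: 35 mM at 3 g/mol gives 0.105 g/L of biomass, or OD 0.26. Most of that formate is oxidised to CO2, which your yield already accounts for. Very little can escape as formic acid, because phosphate and CO2/bicarbonate buffering hold the medium near neutrality, about three units above its pKa.

Could stray organics supply much of the biomass? You need roughly 50 mg/L of cell carbon. Even if the entire 1% impurity allowance in the formate were edible, its 24 mg/L would add only roughly 0.03 OD, and much of it is probably water and inorganic salts. Clean water, vessels and gas should add less, while inoculum carryover is diluted each round. That is too little to change the picture.

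Water can leave too. Dry gas at 6 L/h could remove roughly 6 mL a day, or 4% of the volume, concentrating both cells and formate. Over four days, that could lift the final OD to about 0.31. Humidify the inlet or use an exhaust condenser, and replace any lost water before sampling. Rising formate in the blank will reveal such losses.

With volume maintained, expect a plateau near OD 0.26 in all three rounds. Each starts at about OD 0.026 and 31.5 mM formate, assuming an exhausted seed, and gains about 0.236 OD over 3.3 doublings. Formate will trace a sawtooth, falling slowly at first, then steeply to near zero as OD levels off, and resetting on dilution. Expect about 28 mM at OD 0.05, 21 mM at 0.10 and 8 mM at 0.20, with the blank steady at 35 mM. Yield doesn't fix the timing, so take the doubling time from round one and sample most closely above OD 0.13, when over half the formate disappears.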